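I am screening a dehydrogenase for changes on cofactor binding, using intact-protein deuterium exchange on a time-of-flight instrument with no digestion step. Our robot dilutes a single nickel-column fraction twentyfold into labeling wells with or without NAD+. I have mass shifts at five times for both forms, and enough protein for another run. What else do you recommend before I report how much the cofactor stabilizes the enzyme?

Most people would first add replicates, or check that leftover imidazole leaves the free enzyme unchanged. Neither reveals an effect confined to the bound form, which could hide protection even though every well receives equal imidazole. Your enzyme may be unaffected, but you need to check both forms. Desalt it thoroughly, confirm NAD+ binding, and run free and bound enzyme, each with and without imidazole at one-twentieth of the fraction's concentration and matched pH. Any change in the bound-minus-free difference beyond replicate error is bias. Report the imidazole-free difference.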